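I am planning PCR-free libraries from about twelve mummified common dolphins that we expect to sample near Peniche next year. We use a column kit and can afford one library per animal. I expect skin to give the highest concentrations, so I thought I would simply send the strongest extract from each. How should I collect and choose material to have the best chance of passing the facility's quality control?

Your strongest extract may fail on length, because concentration does not predict integrity. Skin from such carcasses yields more and cleaner DNA, but frozen muscle yields longer fragments, possibly in part because it is processed more gently. Freeze generous amounts of muscle at −20 °C, and keep reserve skin in 96% ethanol. Labs' results vary, so first compare both tissues from a few animals, using equal digestion times, a gel and a long cetacean-specific PCR. Unless skin amplifies better, send muscle, picking each extract by its measured fragment length.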